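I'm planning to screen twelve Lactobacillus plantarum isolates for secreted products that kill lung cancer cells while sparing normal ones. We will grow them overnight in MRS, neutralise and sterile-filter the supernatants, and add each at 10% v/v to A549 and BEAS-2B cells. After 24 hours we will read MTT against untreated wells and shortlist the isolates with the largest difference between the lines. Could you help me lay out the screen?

MRS lowers the MTT signal without any bacteria having grown in it, and the amount needed can differ tenfold between cell lines. About 3% halves the BEAS-2B signal in a day. At 10%, your normal cells would be badly damaged by broth alone, which could hide real selectivity or create a difference that owes nothing to your isolates. Adding a broth control would expose that damage, but the cells would be just as injured.

1. Start with a plate of uninoculated MRS, adjusted to the pH of your supernatants. Dilute it twofold from 40% to below 0.1% on both A549 and BEAS-2B, using the screening media and a 24-hour exposure. Include untreated wells and cell-free blanks.

2. Subtract the blanks and find, for each line, the highest concentration that keeps about 90% of the untreated signal. The lower of these two ceilings limits every comparison between the lines.

3. Run each buffered supernatant beside plain broth at 4, 2, 1, 0.5, 0.25, 0.125 and 0.0625%. Your isolates may or may not show activity at such dilutions, but this is where I would look first. Keep the bottom steps, since the top ones will harm BEAS-2B.

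4. At or below each line's ceiling, divide the blank-corrected supernatant signal by that of the same concentration of broth. Score selectivity only at doses both lines tolerate.

5. If you want more exposure to vesicles or large molecules, collect what a 10 kDa filter retains and dilute it in RPMI-1640 instead of MRS. You will lose the small molecules and keep some toxicity. With L. reuteri material, harm to BEAS-2B begins near 5% over 48 hours, so titrate your own preparation too.

Drop the fixed 10% dose, and run the broth plate on both lines before growing up the twelve isolates.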